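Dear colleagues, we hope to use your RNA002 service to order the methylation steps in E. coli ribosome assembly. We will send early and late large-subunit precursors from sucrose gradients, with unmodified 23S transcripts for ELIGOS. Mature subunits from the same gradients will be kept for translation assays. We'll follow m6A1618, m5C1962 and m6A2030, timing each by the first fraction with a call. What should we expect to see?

Your timeline equates "not yet detected" with "not yet made". In any ordered series, a feature that the measurement cannot register gets pushed beyond the last sample, however early it really arises.

We expect that to happen to A1618 and C1962. Both are normally uncalled even in mature wild-type rRNA, as are the two 16S m5C sites and m4Cm1402. You could wrongly conclude that these two marks are added at the very end of assembly. A2030 is normally called, despite being chemically identical to A1618, so it may give you usable timing. We can't explain that contrast, and other groups' results are mixed, so it needs checking on your material.

Please send some of the mature subunits too. We will process them identically, inspect five nucleotides either side of each position, and attempt timing only for sites called in that sample. Any others will be reported as undetermined in all fractions, and you should follow those by oligonucleotide mass spectrometry.

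If A2030 is called in mature subunits but not in a well-covered precursor, that suggests RlmJ methylation is incomplete at that stage. We will compare its error rate with the mature and unmodified samples, and you should confirm the order with SELECT, since these rates are only semiquantitative.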